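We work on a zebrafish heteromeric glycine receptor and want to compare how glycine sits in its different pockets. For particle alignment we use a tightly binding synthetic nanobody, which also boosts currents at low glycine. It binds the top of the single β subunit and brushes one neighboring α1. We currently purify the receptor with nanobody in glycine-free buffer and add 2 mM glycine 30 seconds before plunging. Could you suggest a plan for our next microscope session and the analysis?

Put the glycine in before the nanobody. Purify the receptor alone, preincubate it with 2 mM glycine, and maintain that concentration as you add the nanobody. Note the timings, and freeze a matched nanobody-first sample alongside it.

Your alignment aid is a potentiator, so it favors the shape the receptor takes with glycine bound. In glycine-free buffer it may pull a lid shut over an empty pocket, even from the top of the subunit. Thirty seconds in abundant glycine might not fill that site, and you could mistake the result for a real difference between pockets.

Once the grids are made, work through the following.

1. Trace the whole footprint to the lids. Both β and the brushed α1 carry a loop C, so flag those two pockets as possibly closed but empty with nanobody first. Expect the uncontacted sites to fill.
2. Reconstruct each dataset with no symmetry. Find a level at which glycine is strong in the uncontacted pockets, and read the flagged ones at the same level. Glycine is tiny, so insist on comparable side-chain detail, and strip ligands from your starting model.
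3. Quantify subunit tilt and lid position against glycine-bound and strychnine-bound structures, ideally made with a silent binder or none. Keep this apart from ligand assignment, since a good superposition cannot show that a site is filled.
4. Set the two preparations side by side. If a closed pocket lacks glycine only when nanobody came first, obstructed entry is the likely explanation. If it lacks glycine either way, examine competition, negative cooperativity and map quality.
5. Measure nanobody affinity with and without glycine, and record washout. Positive coupling can coexist with a vacant site, and current decay may be unchanged.

This is an extrapolation from sparse GABAA structural evidence, which your paired samples will test. Fast nanobody dissociation or full equilibration would make it less likely, and a blank pocket could still be occupied in a minority of particles.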